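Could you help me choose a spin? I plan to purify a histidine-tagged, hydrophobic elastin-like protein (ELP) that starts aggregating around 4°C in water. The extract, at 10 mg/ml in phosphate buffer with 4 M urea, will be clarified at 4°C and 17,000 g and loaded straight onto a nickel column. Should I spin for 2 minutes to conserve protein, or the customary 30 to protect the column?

Spinning a product near its solubility limit can be costly, probably because early aggregates keep settling throughout the run. In cold water, an ELP like yours mostly stays up, but loses more as the spin lengthens. People purifying by temperature cycling should therefore shorten the spin before resorting to urea, which can block their warm precipitation.

That loss requires aggregates, though, and your 4 M urea holds the transition far above the rotor's temperature. Since nickel will capture the protein, you have no warm precipitation to protect either. Spin for the customary 30 minutes to remove fine debris, and load the supernatant.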